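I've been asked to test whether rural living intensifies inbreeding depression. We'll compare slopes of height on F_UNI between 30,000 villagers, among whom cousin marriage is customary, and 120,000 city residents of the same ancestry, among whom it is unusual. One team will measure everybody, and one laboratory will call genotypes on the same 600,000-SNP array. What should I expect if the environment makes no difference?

People will ask about technical differences between sites, but the shared team, laboratory and array answer that.

What catches my eye is that one imperfect index will be used in groups with very different true spreads. A fixed amount of noise hardly disturbs a regression over a wide range, yet can flatten one over a narrow range. Equal effects then yield unequal slopes.

In the villages, F_UNI will mostly reflect real parental relatedness. In the city, much of it will reflect which common alleles happened to pair up, and that probably says little about the rare recessives thought to reduce height. So I may well see a weaker city slope with no environmental influence at all, and it would look exactly like the result we're hoping for.

The comparison should use F_ROH, as long homozygous tracts mark shared descent in either place. In each group I'll discard SNPs below 5% frequency and SNPs or people above 3% missingness, leaving the calls unpruned and unimputed. I'll total the tracts over 1,500 kb, divide by 3,000,000, and regress with age, sex and ten principal components.

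Since other labs don't all see this attenuation, I'll check it by calculating var(F_ROH)/var(F_UNI) in each group. It should be near one in the villages and lower in the city, with each F_UNI slope reduced accordingly. Only a gap that persists with F_ROH is worth pursuing as environmental.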